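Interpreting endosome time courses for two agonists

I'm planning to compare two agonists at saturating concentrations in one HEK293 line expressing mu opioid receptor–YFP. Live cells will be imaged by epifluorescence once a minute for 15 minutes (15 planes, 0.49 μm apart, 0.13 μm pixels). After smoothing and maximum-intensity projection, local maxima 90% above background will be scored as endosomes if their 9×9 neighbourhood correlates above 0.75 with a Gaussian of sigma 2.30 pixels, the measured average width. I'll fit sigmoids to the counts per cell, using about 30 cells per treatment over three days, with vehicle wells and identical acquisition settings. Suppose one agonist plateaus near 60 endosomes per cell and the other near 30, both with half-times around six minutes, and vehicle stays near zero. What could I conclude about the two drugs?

The counts represent receptor-containing spots that pass brightness and shape criteria, so the first question is whether detection could create a twofold difference. Dim endosomes against membrane fluorescence will be missed, and projection will merge some that overlap. However, both drugs are tested with the same cell line, label, optics and settings, so much of this loss is shared. A sigma of 2.30 pixels is about 0.30 μm, corresponding to a full width at half maximum of 0.7 μm. Optical blur makes small endosomes look fairly similar at this scale, and a correlation cutoff of 0.75 tolerates moderate variation in width.

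To explain the result entirely, one drug would have to produce just as many endosomes while making them only half as detectable, through markedly different size or clustering. Nothing here suggests that. Fewer spots crossing the threshold because each carries less receptor would itself reflect weaker internalization. Crowding would tend to undercount the stronger response and narrow the gap. Detection may therefore shift the exact ratio, but is unlikely to create or reverse the ranking.

Bleaching over 15 stacks could also flatten the curves, but both treatments receive the same exposure, so it is an unlikely source of the difference. The near-zero vehicle counts show that the spots depend on agonist, while saturating concentrations remove unequal receptor occupancy as an explanation.

The supported conclusion is that both agonists drive mu receptor internalization, and that the first has greater efficacy for this response, producing about twice as many detectable receptor-containing endosomes per cell. Both approach their respective plateaus on a similar timescale, with half-times near six minutes, so they differ in extent rather than timing. The ratio describes endosome counts and need not mean exactly twice as many receptors internalized, nor does it establish relative potency or G protein efficacy.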